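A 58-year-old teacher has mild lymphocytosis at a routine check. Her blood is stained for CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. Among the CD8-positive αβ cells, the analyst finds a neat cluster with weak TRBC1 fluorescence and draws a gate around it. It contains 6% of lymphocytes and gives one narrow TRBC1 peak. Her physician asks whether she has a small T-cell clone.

Question 1: Does the narrow peak establish a clone?

No. The gate itself created that uniformity, and TRBC1-only staining commonly yields artefactual dim subsets in benign samples.

Question 2: What should her physician be told today?

The subset is indeterminate for clonality. Calling it a "T-cell clone of uncertain significance" would require demonstrated restriction.

Question 3: What would settle the matter?

Gate on other markers and stain TRBC1 and TRBC2 together. More than 85% of either isoform indicates restriction. Vβ analysis or TCR gene rearrangement testing is an alternative.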